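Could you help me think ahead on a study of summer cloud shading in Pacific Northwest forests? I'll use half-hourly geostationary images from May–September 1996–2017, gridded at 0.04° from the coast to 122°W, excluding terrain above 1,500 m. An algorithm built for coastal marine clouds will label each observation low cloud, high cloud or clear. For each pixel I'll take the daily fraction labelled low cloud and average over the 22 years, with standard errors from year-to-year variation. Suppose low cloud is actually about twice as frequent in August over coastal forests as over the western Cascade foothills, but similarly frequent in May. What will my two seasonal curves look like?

A marine cloud algorithm relies on a dark, fairly steady background by day, and typically on the infrared signature of water droplets at night. The question is whether your land offers the same conditions. Bright desert and snow would not, but dense conifer forest is dark and has a high, fairly uniform emissivity, so stratus should stand out well. Your elevation limit removes most summer snow, although some may linger in May on the highest retained slopes. Small inland cumulus will also be detected less reliably than coastal sheets.

To erase a real contrast of, say, 40% against 20%, the algorithm would have to miss half the coastal cloud while catching all the foothill cloud, or falsely label about a quarter of the remaining foothill scenes. Errors that large are unlikely over these forests. Smaller ones could shift the ratio somewhat, and would not appear in your year-to-year standard errors.

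High cloud can also hide low cloud beneath it, particularly in May, when fronts are more frequent. That will lower both May values and could make the seasonal rise look steeper or the decline shallower. However, upper cloud systems are broad compared with the distance between your regions, so they should mask both by similar proportions and largely preserve the ratio within each month. Plotting the high-cloud fraction alongside will show how much is hidden.

You should see two curves that start close together in May and separate through summer, with the coastal value roughly twice the foothill value in August. Most likely the foothill curve will fall as summer dries, while marine stratus keeps the coastal curve up. Describe them as the frequency of low cloud visible from above, and expect them to capture the real coastal–inland contrast.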